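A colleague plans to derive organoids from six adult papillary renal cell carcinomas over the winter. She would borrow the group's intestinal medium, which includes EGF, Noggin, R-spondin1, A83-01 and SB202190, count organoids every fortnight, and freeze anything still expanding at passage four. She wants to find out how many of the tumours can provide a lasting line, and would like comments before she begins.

Organoid counts from kidney tumour tissue can include two populations with different needs. Papillary carcinoma cells form organoids without R-spondin1 or A83-01, while normal kidney cells grow less when deprived of either, possibly because they still depend on niche signals that the cancer has outgrown. The borrowed medium therefore pays for two ingredients that could help the wrong population, and expansion at passage four would not reveal which one she had frozen.

She should prepare a separate bottle without those two and use it from day zero. EGF must remain, at a starting concentration of 50 ng/mL, since the great majority of these tumours need it. Noggin can go, and SB202190 can stay.

Her definition of success also needs a genetic test. She should begin with tumour-rich fragments, identify a mutation or chromosomal gain in each, and compare its level in tissue and culture two or three passages later. Where it declines, she should suspect normal overgrowth and try genotyping individually picked organoids. Where it persists and growth continues, she should freeze the culture and count it as a tumour line.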